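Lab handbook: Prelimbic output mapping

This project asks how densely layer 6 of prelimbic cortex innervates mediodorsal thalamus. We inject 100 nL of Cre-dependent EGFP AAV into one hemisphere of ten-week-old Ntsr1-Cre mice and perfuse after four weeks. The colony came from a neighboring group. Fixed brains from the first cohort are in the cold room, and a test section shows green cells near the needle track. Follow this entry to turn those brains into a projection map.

1. **Confirm the founder line from the original records.** Ntsr1-Cre labels layer 6 in motor cortex, but prefrontal results vary between labs. GN220 can label relatively few layer 5a cells, with dense accumbens axons and no layer 6 labeling. A line listed as GN209 labels mainly layer 6 corticothalamic cells and scattered layer 5 cells. The evidence is thin and a founder effect is untested, so verify the pattern in our mice.

2. **Section the whole brain and immunostain EGFP.** Keeping only cortex and thalamus could make a good injection look failed. Native fluorescence also misses fine axons and some somata.

3. **Counterstain before naming the layer.** Calbindin marks layer 2/3, Ctip2 marks 5b and 6, and FoxP2 marks 6. Cells between the calbindin and Ctip2 bands belong to 5a. A parvalbumin-poor layer 2/3 confirms prelimbic cortex.

4. **Always image both nucleus accumbens and thalamus.** These targets distinguish the two patterns. Survey every 300 micrometers, outlining accumbens with calbindin and the ventral tegmental area (VTA) with tyrosine hydroxylase. The layer 5a population should avoid VTA.

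5. **Count labeled somata.** Sparsely labeled animals may lack thalamic axons, so that absence means little alone.

6. **Divide axon length by imaged volume.** Compare targets as ratios within each mouse, because injections label different numbers of cells.

7. **Inject the same virus into primary motor cortex of separate Ntsr1-Cre mice.** Conventional layer 6 labeling there argues against a faulty virus or line.

8. **Verify targets by retrograde tracing.** Expect the great majority of accumbens-projecting cells in layers 2/3 and 5a, and nearly all VTA-projecting cells in 5b and 6. Markers cannot substitute, since about a fifth of accumbens-projecting cells express Ctip2.

9. **Switch to FoxP2-Cre if layer 6 is unlabeled.** It is the better prefrontal layer 6 driver, although it includes some layer 5 cells and also labels axons in VTA.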